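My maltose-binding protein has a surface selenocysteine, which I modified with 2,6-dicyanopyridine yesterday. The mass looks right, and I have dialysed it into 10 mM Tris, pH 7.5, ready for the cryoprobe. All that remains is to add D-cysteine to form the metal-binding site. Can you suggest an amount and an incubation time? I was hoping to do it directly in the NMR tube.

Take it out of that buffer first, because you need salt as well as concentrated cysteine. Unlike related cyanopyridine ligations, this reaction is sluggish: expect 10 mM cysteine overnight to give no addition without NaCl, and just one with it.

Combine 50 µM protein with **300 mM NaCl, 0.5 M D-cysteine**, 10 mM TCEP and 50 mM Tris-HCl at a final pH of 7.5. Give it half an hour at 25 °C. Salt's benefit may differ for your protein, so return to cryoprobe buffer only after a further 208 Da confirms both additions.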